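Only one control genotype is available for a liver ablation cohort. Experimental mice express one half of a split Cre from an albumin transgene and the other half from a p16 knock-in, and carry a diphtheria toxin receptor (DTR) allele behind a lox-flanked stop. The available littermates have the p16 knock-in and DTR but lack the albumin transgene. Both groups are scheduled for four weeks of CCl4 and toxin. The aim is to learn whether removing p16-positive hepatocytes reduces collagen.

Proceed with these littermates. Omitting the tissue driver becomes a problem when that driver can remove one of two stops by itself. A whole lineage then has less protection in the experimental mice than in the controls, and leak during prolonged toxin dosing may add fibrosis to only one group. Such designs call for a control with the broad driver and DTR.

Here the albumin transgene makes half an enzyme, which cannot excise anything alone. Hepatocytes that never express p16 retain the same intact cassette in both groups. Any read-through of that cassette is therefore shared, and the planned comparison already accounts for it. The available control also matches the p16 knock-in, which could itself influence the response to injury.

Give both groups the same CCl4 and toxin doses on the same days. Confirm that p16-positive hepatocytes are depleted in the experimental mice, and score collagen blind to genotype. Compare the groups with each mouse as one observation, and report the difference with its confidence interval.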